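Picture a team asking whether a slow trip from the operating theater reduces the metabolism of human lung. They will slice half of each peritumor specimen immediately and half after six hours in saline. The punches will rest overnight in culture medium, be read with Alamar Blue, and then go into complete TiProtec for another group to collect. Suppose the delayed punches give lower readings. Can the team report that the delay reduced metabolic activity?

The reading comes before the punches ever meet TiProtec, and that settles the matter. You may remember that this solution's iron chelators lower Alamar Blue activity in human lung slices kept cold for three to four weeks and rewarmed in it. These punches, when measured, have seen only saline and culture medium. The chelators have had no opportunity either to deplete their iron or to suppress reduction of the dye. So the team should subtract blanks, compare the two halves within each donor, and report the lower readings as reduced metabolic activity after the delay.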